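A procedure applied to many different sequences seldom retrieves them equally well, and collecting more data reproduces the same distortion.

Some single-cell assays measure a gene's activity by adding up signals from about three probes. Often only one or two contribute much, perhaps because their targets differ in accessibility or binding. A gene with one good probe can therefore look less active than an equally expressed gene with three.

The loss can also be total. The first nCounter panel for human microRNAs can fail to register miR-124 in induced neurons, where it outnumbers every other microRNA. The failure is unexplained, and quantitative PCR is a way to reveal it. These assays need not share a mechanism, but both make poor retrieval look like scarcity.

**Worked case**

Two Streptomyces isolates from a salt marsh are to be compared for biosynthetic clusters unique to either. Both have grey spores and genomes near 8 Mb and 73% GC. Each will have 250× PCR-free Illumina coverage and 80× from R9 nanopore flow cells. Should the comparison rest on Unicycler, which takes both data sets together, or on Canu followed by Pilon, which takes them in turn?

Calling a cluster unique means trusting its nondetection in the other isolate. Unicycler sees each genome first through Illumina reads, as the RNA assays see transcripts through probes. Regions that those reads represent badly, probably because of their composition, may never enter its graph. A shared cluster omitted from one assembly would then appear unique to the other. Long reads offer a second view, as quantitative PCR does, provided that they are analysed independently.

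At extreme GC, short-read-first hybrids can miss whole clusters even at these depths. They can be nearly complete at 30–68% GC, and laboratories' results vary, so test both isolates. Base the comparison on Canu assemblies polished with Pilon, and build the hybrids as a cross-check. Annotate all four, match clusters by nucleotide alignment, and flag those that are split or lie at contig ends. Finally, map each isolate's raw long reads to the other's genome, and accept a cluster as unique only when those reads confirm the absence.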